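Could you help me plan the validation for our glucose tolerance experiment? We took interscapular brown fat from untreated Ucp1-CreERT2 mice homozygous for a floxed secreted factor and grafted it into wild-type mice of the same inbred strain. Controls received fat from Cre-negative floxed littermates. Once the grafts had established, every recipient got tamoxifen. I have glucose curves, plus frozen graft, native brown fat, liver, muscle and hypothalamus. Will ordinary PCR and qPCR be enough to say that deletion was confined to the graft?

Yes, they will. A tissue panel falls short when the whole animal carries the driver and the floxed gene. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells even when target mRNA is unchanged in hypothalamus, striatum, heart, muscle and liver. The evidence is qualitative and limited, but in such mice I would name that site and survey a fluorescent reporter cross before selecting tissues, since adding likely organs could still miss it.

Your recipients are wild type. Their choroid plexus has neither Cre nor a floxed allele, so only donor cells can delete the gene. Go ahead with the usual validation.

1. Confirm donor and recipient genotypes from your records, because the claim about location rests on them.
2. Extract RNA and DNA from each graft, trimming away host tissue. Host cells retain the gene and can make deletion look less complete.
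3. Run qPCR with a primer inside the floxed exon. Subtract the reference gene Ct from the target Ct, then subtract the mean of that difference in control grafts to obtain ΔΔCt. With efficiencies near 100%, relative expression is 2^(−ΔΔCt).
4. Confirm the recombined allele by PCR on graft DNA. Expect some intact allele too, since grafts contain vessels and stromal cells.
5. Measure the transcript in your frozen host tissues. A change there would reflect regulation of the intact gene, which may matter if the host compensates.
6. Check that graft size and condition were similar between groups, then compare glucose curves with each recipient as one replicate. Both groups received tamoxifen, so drug exposure is matched.

If the assays confirm deletion, report that the gene was deleted in transplanted brown fat within wild-type hosts, and give the measured reduction in mRNA. You need no further breeding to support that statement.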